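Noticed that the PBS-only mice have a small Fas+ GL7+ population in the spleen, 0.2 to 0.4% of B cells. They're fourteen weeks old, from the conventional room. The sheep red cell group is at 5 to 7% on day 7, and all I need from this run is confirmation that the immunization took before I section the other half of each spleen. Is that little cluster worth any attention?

No, that is normal background. Unimmunized mice carry a few spontaneous germinal centers, and 0.2 to 0.4% of splenic B cells is unremarkable at fourteen weeks in a conventional room. Your sheep red cell group is roughly twentyfold higher, right where a good day 7 response should be, so the immunization took and you can go ahead and section.

A few things will help with the slides:

- Expect an occasional small germinal center in the PBS spleens, compared with large ones in many follicles of the immunized mice.

- IgD with GL7 or PNA shows them clearly as patches within the IgD-positive follicle. Add CD35 if you want to locate the light zone.

- Frozen sections of 7 to 10 µm work well. Take two or three well-separated levels, since one plane can misrepresent germinal center size and number.

- Put a PBS section and an immunized section on the same slide, and set the exposure on the immunized one.

Report the PBS values as your baseline, using the same gate for both groups.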